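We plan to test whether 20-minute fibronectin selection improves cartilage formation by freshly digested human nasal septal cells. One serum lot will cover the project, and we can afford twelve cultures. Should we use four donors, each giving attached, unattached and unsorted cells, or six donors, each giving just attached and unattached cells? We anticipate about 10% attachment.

Serum variation would be most people's first worry, but your single lot removes it.

Look instead at what each design uses as its baseline. Two products of a split can differ from each other without either usefully beating the original mixture, especially when one contains much of that mixture.

Your attached fraction may do just that, because about half of fresh septal cells can bind. Unattached cells may express more type I collagen, so the two-arm design could make selection look worthwhile. Yet attached cells have shown no better matrix than unsorted cells, and all three can end up alike in growth and standard stem cell markers.

Take the four donors with three populations. Allow for 35–70% attachment, or up to 140 cm² per million input cells at 5,000 cells/cm², and count each yield, as findings elsewhere are mixed. At matched passage, measure collagens I and II and three-lineage differentiation, since reports disagree on collagen and on the unattached cells' potential. Base your decision on attached versus unsorted matrix after 21 days in alginate.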